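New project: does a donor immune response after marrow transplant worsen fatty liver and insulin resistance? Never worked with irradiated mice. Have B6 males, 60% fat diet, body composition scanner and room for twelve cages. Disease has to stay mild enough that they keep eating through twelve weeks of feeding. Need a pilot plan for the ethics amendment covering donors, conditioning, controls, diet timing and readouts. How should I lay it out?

I'd frame it as a T cell dose-finding pilot using a minor mismatch, since a full mismatch risks wasting that would mask any metabolic effect.

- Use C3H.SW donors, which are MHC-matched to B6, and CD45.1 B6 control donors.
- House four per cage. Allocate two cages each to untreated mice, congenic marrow alone, congenic marrow plus T cells, and allogeneic marrow alone. Give two cages each allogeneic marrow plus 0.3 or 1 million T cells as starting doses.
- At ten weeks old, give two 5 Gy doses four hours apart, then 5 million T cell-depleted marrow cells intravenously. Confirm the dose with your facility, and provide sterile caging, wet food and vet-agreed antibiotics.
- Check chimerism at four weeks, using Ly9.1 for C3H.SW. Start the twelve-week diet at six weeks, once weight has recovered.
- Record intake weekly, body composition and fasting insulin monthly, and glucose and insulin tolerance near the end. Finish with liver triglyceride, ALT, histology and donor T cell counts.
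- Weigh and score daily for three weeks, then three times weekly, with euthanasia at 20% weight loss or a predefined clinical score.

Take forward the highest dose that keeps intake within about 10% of congenic controls, adding pair-feeding if neither does.

Make your main comparison allogeneic marrow with versus without T cells, since irradiation itself blunts weight gain and inherited differences in donor macrophages could mask harm. The congenic pair checks whether the T cell effect needs a mismatch. Donor strain effects are inconsistent and may not apply here, so check by comparing the two marrow-only groups.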